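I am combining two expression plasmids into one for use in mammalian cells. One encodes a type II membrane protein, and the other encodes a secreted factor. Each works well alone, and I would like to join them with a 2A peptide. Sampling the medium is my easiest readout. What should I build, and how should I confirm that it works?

Put the membrane protein first, accepting the 2A remnant on its extracellular end. In second position it may barely reach the surface, even while the medium contains plenty of your factor. Retain its signal anchor, add no signal peptide and delete its stop codon. Follow with 2A and the factor, including the factor's signal peptide. Support for this rule is limited, so make the reverse too, benchmarking both against your original plasmids at matched total DNA. After two days, require both surface staining on intact cells and secretion by ELISA.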